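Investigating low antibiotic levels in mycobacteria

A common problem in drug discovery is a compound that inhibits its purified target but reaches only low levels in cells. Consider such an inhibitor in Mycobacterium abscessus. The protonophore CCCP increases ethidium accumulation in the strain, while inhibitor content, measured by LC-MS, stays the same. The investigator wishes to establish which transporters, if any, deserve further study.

Retain proton-driven candidates. CCCP can raise ethidium yet miss drug efflux, so this result does not implicate ATP-driven exporters. How often this happens is unknown.

Knock down each candidate, then fix half the culture in 4% paraformaldehyde for one hour to stop transport. Measure the drug and calculate R = depleted accumulation / undepleted accumulation separately for live and fixed cells. R above one only in live cells suggests efflux, while elevation in both suggests increased permeability. Complement with similarly expressed, guide-resistant active and inactive versions. Reversal by the active protein alone supports efflux without proving direct transport.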